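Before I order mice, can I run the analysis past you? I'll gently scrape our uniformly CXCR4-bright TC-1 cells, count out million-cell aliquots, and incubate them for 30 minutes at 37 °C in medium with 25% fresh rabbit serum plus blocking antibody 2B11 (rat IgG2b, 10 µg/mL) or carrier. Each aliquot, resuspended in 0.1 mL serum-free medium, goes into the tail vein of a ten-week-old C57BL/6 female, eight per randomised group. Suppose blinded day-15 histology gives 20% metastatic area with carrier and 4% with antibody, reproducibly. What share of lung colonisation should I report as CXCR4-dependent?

If your fivefold difference were reproducible but misleading, I would look first at the incubation, because you count the cells before it and never again. Fresh rabbit serum supplies active complement, rat IgG2b fixes complement well, and your CXCR4-bright cells will be densely coated. Thirty minutes at 37 °C in 25% serum is essentially a complement depletion protocol, and mouse complement regulators offer unreliable protection against rabbit complement.

The carrier group would look fine because it has no added antibody to trigger lysis. Killing about 80% of the treated cells could explain your whole result, and that is quite plausible under these conditions. Survivors coated with antibody and complement may also be cleared faster in the mouse.

You therefore can't report 80%, or any other share, as CXCR4-dependent. The antibody group would probably just receive far fewer live cells. Before ordering mice, compare viable cell recovery after antibody or carrier in fresh and heat-inactivated serum. Then use heat-inactivated or serum-free medium and match viable doses after treatment. Use an Fc-silent or Fab blocker, or confirm with CXCR4 knockout, to separate blockade from clearance in vivo. A nonbinding isotype control would not reveal either problem.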